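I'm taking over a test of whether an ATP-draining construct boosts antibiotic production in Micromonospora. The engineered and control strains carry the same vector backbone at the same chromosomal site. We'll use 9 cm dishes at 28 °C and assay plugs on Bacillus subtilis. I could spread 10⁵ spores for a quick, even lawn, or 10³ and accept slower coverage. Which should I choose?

The usual objection is that inserting a vector might itself alter production, but both strains share the backbone and the site. What concerns me is that I'm imposing a state, energy shortage, that cells can reach without my help. A control that treats itself reads high and leaves little room for a difference. Neuron-like cells given a dopamine receptor do this: they grow projections with no drug added, probably responding to their own dopamine, which can obscure a test drug's effect.

In my dishes, a hundred times more spores would be sharing the same food. The control could run short early and make antibiotic, and I'd wrongly decide that draining ATP achieves nothing.

Heavy seeding can do just this in Streptomyces, probably through starvation, so that zones look equal at 10⁵ even while extracts differ. Other labs' experience is uneven, and for Micromonospora I can only suspect it.

I'll choose 10³ for the main comparison, with a few plates at 10⁴ and 10⁵ to check whether the control's activity climbs with density. Every dish gets 20 mL of agar. I'll cut plugs from similarly covered areas on several days, and use a time when both strains have grown reproducibly but the control's zones remain small.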